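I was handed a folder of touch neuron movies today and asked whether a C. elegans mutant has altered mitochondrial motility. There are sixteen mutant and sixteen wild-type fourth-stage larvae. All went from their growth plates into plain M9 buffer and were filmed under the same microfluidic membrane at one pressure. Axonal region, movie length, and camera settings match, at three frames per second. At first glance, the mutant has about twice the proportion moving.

A twofold difference makes me check how the animals were held still. Levamisole at 3 mM can roughly double the moving fraction in these neurons while reducing anterograde speed, and it does so inside a device too. Had only the mutants received it, the preparation could have passed for a phenotype.

These worms were all in plain buffer under the same membrane and pressure. There was no paralytic and no difference in restraint, so I can make the ordinary genotype comparison without extra calibration groups.

I will hide the genotype labels and score a mitochondrion as moving if it covers at least 0.6 μm over five frames. As usual, I will make sure stationary ones jitter less than that and dim ones are visible in both strains. Each worm contributes one value, its moving count divided by its total count. I will compare the genotypes with a two-sample test and give the difference with a confidence interval, reporting speeds separately by direction. If the increase holds, I will report it as a phenotype of the mutant.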